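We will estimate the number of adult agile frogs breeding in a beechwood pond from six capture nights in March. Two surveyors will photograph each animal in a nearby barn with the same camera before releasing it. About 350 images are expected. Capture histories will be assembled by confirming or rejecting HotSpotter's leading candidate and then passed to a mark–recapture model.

A quick estimate from dry-held frogs would tend to be too high. Roughly 5–20% of true matches would miss first place, turning recaptures into apparent newcomers. Free swimming would miss about a fifth.

**Images.** One surveyor will hold each frog by the ankles, back upwards, briefly beneath shallow, clean water in a plain tub, gently extending the hind legs backwards. The other will photograph it out of direct light. This makes leg markings comparable and places nearly all true matches first. If, as seems likely, water helps by erasing skin shadows, shade alone is no substitute, since HotSpotter matches those shadows even on shaded dry frogs.

**Validation.** Verified recaptures will be queried against a full-sized database holding one true partner each. For k = 1, 10 and 20, the percentage missed will be 100 × partners ranked worse than k / pairs queried.

**Decision.** We will fit the model to confirmed first candidates if deeper inspection adds practically nothing, and otherwise extend the visual review before fitting.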